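A hasty reader, seeing 4-phenylbutyrate barely affect cargo loading into transport vesicles, might dismiss the drug. Yet the standard assay buffer is rich in acetate, which binds the same pocket on the vesicle coat and possibly masks the drug's action. Sheer abundance can make a feeble interaction count.

**Exercise**

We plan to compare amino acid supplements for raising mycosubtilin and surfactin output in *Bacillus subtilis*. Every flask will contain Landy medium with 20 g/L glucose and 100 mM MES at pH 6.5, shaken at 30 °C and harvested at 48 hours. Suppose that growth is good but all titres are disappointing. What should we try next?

**Solution**

Look at what is concentrated and common to every treatment, because its side effects could hold all of them down. The supplements correspond to the drug, and MES to acetate, though no shared binding mechanism is implied. Against a suppressed background, we might discard a useful supplement.

MES at 100 mM can reduce mycosubtilin to roughly a sixth of its level in MOPS, and it can depress surfactin too. Why is unknown. Repeat the screen with 100 mM MOPS alone at pH 6.5, tolerating a little more drift, and include an unbuffered control. Replace the single harvest with samples every 12 hours through at least 72, because surfactin may build up late and mycosubtilin may pass its maximum.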